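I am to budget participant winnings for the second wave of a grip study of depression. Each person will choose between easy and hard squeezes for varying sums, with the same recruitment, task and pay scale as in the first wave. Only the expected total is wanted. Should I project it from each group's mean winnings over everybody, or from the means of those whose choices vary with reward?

Changed incentives would be the obvious concern, but the pay scale is fixed. What catches my eye is averaging over different sorts of people, which can bury an effect found in only one sort. The protection that resting gives stressed cells is similarly understated when the cycling group includes cells that later rest.

Always-hard choosers can be commoner among patients, inflating low-reward effort and hiding a high-reward deficit. The evidence is mixed, and anyone interpreting motivation should check by counting them and comparing fits with and without them.

But I have to pay them too. However many there are, their winnings belong in the total. I'll take each group's mean over everybody, multiply by planned enrolment, and add the two figures.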